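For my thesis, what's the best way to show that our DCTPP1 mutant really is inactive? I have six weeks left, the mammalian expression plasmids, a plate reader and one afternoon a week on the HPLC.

I'd immunoprecipitate the mutant and wild type from transfected HEK293T cells and compare dCTP hydrolysis, using the plate reader for replicates and HPLC for confirmation. Assuming your constructs are tagged, this needs no recloning.

Start with one 10 cm dish each for wild type, mutant and empty vector, and harvest at 48 hours. Wash the beads in phosphate-free buffer, then incubate at 37 °C with 100 µM dCTP in 50 mM Tris at pH 8, 100 mM NaCl, 10 mM magnesium chloride and 1 mM DTT. DCTPP1 releases pyrophosphate, so add inorganic pyrophosphatase and detect with malachite green at about 630 nm. Sample over an hour to find the linear range, and blot the beads to normalize for protein.

Allow two weeks for setup and two for three independent transfections, leaving two spare. Freeze stopped reactions for your HPLC afternoons and look for dCMP against a standard. HPLC alone will do if phosphate background proves troublesome.

Include a wild-type dilution series so you can state a limit, such as "less than 2% of wild-type activity". DCTPP1 forms tetramers, so slight residual activity could come from associated endogenous enzyme. If you see that, repeat with the endogenous transcript knocked down through its untranslated region, or report it as an upper bound.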